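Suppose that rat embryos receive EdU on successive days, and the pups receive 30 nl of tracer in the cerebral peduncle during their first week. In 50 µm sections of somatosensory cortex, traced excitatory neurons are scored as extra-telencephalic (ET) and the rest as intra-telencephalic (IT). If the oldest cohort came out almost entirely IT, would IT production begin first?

One class here is defined by what a label fails to mark. Tools rarely reach every subgroup, and whatever escapes is misfiled. Similarly, cultured cells given several plasmids often express only some, for unknown reasons, so one marker cannot vouch for complete delivery.

Any ET neuron that this injection misses becomes IT. In mice, small subcortical injections label mainly neurons born on embryonic day 13.5 and miss the day 12.5 cohort, which also lacks callosal labeling. Scoring by exclusion can therefore reverse the apparent birth order. Rats may share the problem, so the conclusion is unsupported.

Identify IT neurons positively by saturating the corpus callosum before their transient axons are pruned. Start from the mouse recipe of 0.5% fluorescent cholera toxin B, about 460 nl at each of two sites on postnatal day 5, and pilot the rat's timing and coordinates. Check that the two routes almost never label the same cell. Then count callosally traced neurons per cohort in the opposite hemisphere, reporting those unlabeled by either route separately.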